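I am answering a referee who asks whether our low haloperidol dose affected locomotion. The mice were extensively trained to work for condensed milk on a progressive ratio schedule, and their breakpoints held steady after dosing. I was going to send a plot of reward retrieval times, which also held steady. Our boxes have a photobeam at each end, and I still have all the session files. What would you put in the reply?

Build the reply around the photobeams. Retrieving milk is a learned response to a cue, and it can stay fast under dopamine antagonism while unprompted movement declines. Treat locomotion as a separate outcome that may have fallen. For every session, divide each beam's total by the minutes elapsed, then plot each mouse's haloperidol rates against its vehicle rates. If both ends show a drop, report reduced activity with preserved task performance. This split does not appear with every regimen, so let your own rates decide the wording.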